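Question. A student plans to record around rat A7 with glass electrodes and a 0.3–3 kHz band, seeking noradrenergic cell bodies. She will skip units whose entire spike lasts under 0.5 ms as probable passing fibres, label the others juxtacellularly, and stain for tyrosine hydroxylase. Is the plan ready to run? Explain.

Model answer. A fixed limit removes candidates before they are identified. Such rules cause undercounting when some true cases cannot meet them, as when real partners in a protein complex are rejected because antibody capture recovers them together in only one direction.

In A7, that danger arises when width or a notch is used to separate noradrenergic cells from neighbouring neurons. Durations overlap and notches are often absent, so candidates are better chosen by an onset-to-trough time above about 1.7 times the onset-to-zero-crossing time.

Her limit, however, is 0.5 ms. Noradrenergic somatic spikes last roughly 2 ms, so even narrow, unnotched ones pass comfortably, and staining decides their identity. She should run the plan with its width limit unchanged.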